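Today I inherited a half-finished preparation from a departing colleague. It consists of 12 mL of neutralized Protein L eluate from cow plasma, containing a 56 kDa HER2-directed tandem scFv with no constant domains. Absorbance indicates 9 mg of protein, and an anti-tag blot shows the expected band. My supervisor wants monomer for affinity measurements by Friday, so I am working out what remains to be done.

The essential move is to put this eluate through Protein G, in PBS at pH 7.2, and save the unbound material. With no Fc, my protein should pass while cow IgG is held back. Protein L has a reputation for not binding bovine antibodies, but plasma holds so much IgG that slight retention could inflate that 9 mg.

I will assay product recovery and use an IgG ELISA to calculate removal as 1 − (IgG mass after / IgG mass before).

Superdex 200 comes next, though it cannot finish the job alone. Albumin–product complexes mostly run early, but bovine kappa chains of around 50 kDa accompany the monomer, and my tag blot cannot see them. I will therefore load about 500 ng per fraction on nonreducing 8% gels for silver staining. In reduced samples, light-chain dimers should shift to about 25 kDa while my product stays put. Albumin needs its own blot because it migrates near the product when unreduced. Only then will I combine the cleanest fractions, avoiding the dimer shoulder.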